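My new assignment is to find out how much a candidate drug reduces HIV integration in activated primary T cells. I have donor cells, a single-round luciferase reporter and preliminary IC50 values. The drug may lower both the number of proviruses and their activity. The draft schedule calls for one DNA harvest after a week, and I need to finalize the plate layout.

The harvest day matters most. Waiting clears unintegrated DNA, but these cells keep dividing, and those expressing viral genes appear to be outgrown, even without Env, Vpr or Nef. My vehicle cultures could lose proviruses while drug-silenced cultures keep theirs. Within a week, that could flatten or invert the curve. Neither normal cell counts nor an integration-specific assay on late DNA would protect me.

First, I will set up vehicle, the drug series and raltegravir at matched multiples of each IC50. Raltegravir shows what reduced integration alone looks like, although high doses can also leave quiet, stable proviruses.

Second, I will harvest part of each culture around day 3 for nested Alu-LTR qPCR, normalized to a single-copy gene. Total DNA qPCR and imaging would also count unintegrated forms. I will measure protein-normalized luciferase in the same harvest.

Third, I will repeat the Alu-LTR assay on those cultures around day 7.

Fourth, calling integrated copies per cell I(d,t) for dose d and day t, I will fit I(d,3)/I(0,3) as my integration curve. Dividing vehicle-normalized day 3 luciferase by that ratio gives relative expression per provirus.

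Fifth, I will calculate retention, R(d) = I(d,7)/I(d,3). The late harvest inflates residual integration by R(d)/R(0). If that rises with dose, I will report late counts as persisting proviruses, and late expression per copy as a property of the survivors. If retention is similar across doses, the late data are usable.

If late DNA falls with raltegravir but not with my drug, selection is likelier than leftover unintegrated DNA. Retargeting might alter Alu-LTR detection, but that should largely cancel within each retention ratio. Any imaging will need uninfected cells for background.

The outgrowth explanation is inferred and rests on few donors, so I will compare retention in each of mine. Day 3 may not be free of selection either, so I will add days 2 and 4 if precision matters.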